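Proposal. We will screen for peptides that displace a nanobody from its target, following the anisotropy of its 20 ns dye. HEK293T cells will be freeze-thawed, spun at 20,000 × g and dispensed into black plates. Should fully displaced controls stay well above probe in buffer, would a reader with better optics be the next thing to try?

Review. You are comparing lysate with buffer on a quantity that has several inputs, so an incidental difference can masquerade as the one you seek. Merged land cover maps do this: their scores partly reflect agreement between sources, making species in poorly mapped places seem to avoid habitats.

Here, free probe slowed by lysate would look bound, and complete displacement would seem partial.

Suspect soluble DNA and RNA before the optics. They survive your spin and probably act through viscosity. Digest with a Benzonase-type nuclease and 5 mM MgCl2 for 90 minutes at 37 °C before spinning, and confirm that the target survives. Compare displaced controls with and without enzyme, and set screening thresholds in digested lysate.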